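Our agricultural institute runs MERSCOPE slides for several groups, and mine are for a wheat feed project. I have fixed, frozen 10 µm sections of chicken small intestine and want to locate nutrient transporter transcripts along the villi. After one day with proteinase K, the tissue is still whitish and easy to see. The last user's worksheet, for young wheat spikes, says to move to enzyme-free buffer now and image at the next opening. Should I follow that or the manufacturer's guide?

A rushed run could make poorly cleared parts of the villi look as though they express fewer transporters. Leftover protein and lipid scatter light and add background, so fewer spots are decoded there, and you could mistake that loss for biology.

The worksheet deals with a difficulty peculiar to walled tissue. Wheat spikes can stay visible after days of clearing, probably because the reagents leave cell walls intact. People working on them therefore digest for a set day and rely on falling autofluorescence and distinct DAPI-stained nuclei to tell them when to load.

Your sections are chicken intestine, whatever the birds ate. The villi have no cell walls to account for their whiteness, so read it in the ordinary way, as a sign that clearing is incomplete.

Follow the manufacturer's guide. Keep clearing at its recommended temperatures, refresh the solution as directed, and use its advice on resistant tissues if necessary. When the intestinal tissue is transparent, stain with DAPI and PolyT and image as usual.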